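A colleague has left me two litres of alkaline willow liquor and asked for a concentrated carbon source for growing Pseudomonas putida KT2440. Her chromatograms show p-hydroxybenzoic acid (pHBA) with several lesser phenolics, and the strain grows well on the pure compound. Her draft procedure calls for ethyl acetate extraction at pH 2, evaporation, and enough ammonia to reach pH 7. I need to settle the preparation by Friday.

Extract at pH 5.5, back-extract into plain water, and only then concentrate and neutralize: that will be my advice. At pH 2, unwanted acids follow pHBA into the solvent, each demanding its share of ammonia. Several ammonium ions per pHBA could cost more growth than the lesser phenolics provide.

I'll judge the stock by moles of ammonium per mole of pHBA, aiming near one. Since this approach comes from poplar and another bacterium, I'll verify recovery from willow and find our strain's ceiling with an ammonium chloride series.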